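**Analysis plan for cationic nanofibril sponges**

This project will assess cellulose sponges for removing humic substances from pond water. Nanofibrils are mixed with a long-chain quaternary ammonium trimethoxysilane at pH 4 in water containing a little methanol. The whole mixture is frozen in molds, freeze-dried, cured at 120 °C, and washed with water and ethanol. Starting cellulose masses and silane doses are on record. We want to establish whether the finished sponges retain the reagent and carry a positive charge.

We will keep the pH 4 preparation and assess it by the standard comparison with untreated sponges. Acidic treatment becomes a liability when fibrils are washed while uncured, because silane that has probably not yet condensed is carried off. That sequence calls for roughly a day at pH 8, with some aggregation accepted. Here the entire mixture is dried and cured first, so no wash can remove silane before heating.

Control sponges will undergo identical freezing, heating, and washing. We will dry all specimens to constant mass and calculate percentage gain as 100 × (final mass − starting cellulose mass) / starting cellulose mass, subtracting the control value. We will then record infrared spectra and measure the zeta potential of dispersed fragments at matched pH and ionic strength.

A preparation will pass if it shows added alkyl absorption near 2850 and 1467 cm⁻¹ and is positive while controls are negative. We will report this as wash-resistant retention, since these measurements cannot separate grafted silane from a polysiloxane deposit.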